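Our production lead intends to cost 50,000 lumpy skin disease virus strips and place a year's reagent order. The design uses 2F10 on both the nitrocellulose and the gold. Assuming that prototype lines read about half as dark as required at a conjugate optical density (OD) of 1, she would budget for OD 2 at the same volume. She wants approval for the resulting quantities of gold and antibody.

The order assumes that twice the gold will give twice the line. In this design, raising OD from 0.5 to 2 makes the line paler, as does putting more antibody on each particle. She could double her conjugate bill and get a worse product. Since experience with one-antibody sandwiches differs across laboratories, the budget should rest on a check of her own strip.

Have the team coat gold at 0.5, 1, 1.5 and 2 times the least antibody that prevents salt aggregation. After rejecting batches whose spectra show clumping, they should test each from OD 0.5 to 8 at the production volume, with blanks and weak positives in sample matrix.

They should run that grid with 2C6 on the membrane as well. Capturing through this separate epitope gives roughly triple the best 2F10-only signal, and it would change the shopping list.

Defer the bulk order. Choose the pair if its blanks are clean, confirm the recipe with an antigen dilution series, and multiply those per-strip amounts by 50,000, plus wastage.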